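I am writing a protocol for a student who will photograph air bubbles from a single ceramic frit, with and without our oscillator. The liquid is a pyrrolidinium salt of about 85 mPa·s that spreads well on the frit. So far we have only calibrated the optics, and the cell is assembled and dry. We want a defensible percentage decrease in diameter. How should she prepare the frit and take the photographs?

Most people would condition the frit with the oscillator and then alternate modes. Both habits understate the decrease. After pulsing in a thick, wetting liquid, a frit can give steady bubbles about a third smaller, for thirty minutes or even until dried.

Have her prepare under steady air, tune with the cell disconnected, and take every control photograph once size settles. Only then should she oscillate, at equal outlet flow, and calculate 100 × (1 − oscillatory mean/control mean). Support for this aftereffect is thin, but separately labeled steady photographs at the end will test it.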